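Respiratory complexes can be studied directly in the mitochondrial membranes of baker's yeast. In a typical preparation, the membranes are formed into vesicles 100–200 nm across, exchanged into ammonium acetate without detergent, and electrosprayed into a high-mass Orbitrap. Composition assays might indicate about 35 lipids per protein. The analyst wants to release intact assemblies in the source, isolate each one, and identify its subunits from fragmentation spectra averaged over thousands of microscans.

Native membranes like these carry roughly twentyfold less lipid per protein than synthetic liposomes, so mild supercharging should free their complexes. Strong liposome additives, such as 3-nitrobenzyl alcohol, leave another problem unaddressed: crowded vesicles aggregate, cutting long acquisitions short. Plain glycerol, although normally removed, both supercharges gently and stabilizes membranes. Spray about 300 μg/mL protein in 500 mM ammonium acetate containing 5% (v/v) glycerol. Because evidence is limited and the lipid explanation unproven, run a glycerol-free aliquot at identical settings. Keep the glycerol if more complexes resolve without collision-cell activation and the signal lasts throughout.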